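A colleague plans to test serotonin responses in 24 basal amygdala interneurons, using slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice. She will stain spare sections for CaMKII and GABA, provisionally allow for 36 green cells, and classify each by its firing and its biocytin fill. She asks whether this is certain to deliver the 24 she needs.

Her identification will work, but the yield is not guaranteed. Principal neurons account for roughly a third of green cells in this tissue by CaMKII staining and a quarter by recording. Firing distinguishes them from interneurons and agrees with morphology, so an occasional lost fill does little harm. Her allowance of 36 follows from 24/(1 − 1/3) and is a sensible first target, although chance and unidentifiable cells could leave her short. She should go ahead, update the allowance from her stain, and keep recording until 24 cells qualify as interneurons.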